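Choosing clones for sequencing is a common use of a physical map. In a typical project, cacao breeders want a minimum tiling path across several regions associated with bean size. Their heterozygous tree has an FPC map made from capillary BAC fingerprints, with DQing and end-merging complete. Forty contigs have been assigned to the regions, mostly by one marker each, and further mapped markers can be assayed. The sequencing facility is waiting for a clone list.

A tiling path follows any false join into unrelated DNA. Strong false joins can predate merging and outlast the DQer's stricter cutoffs, so reviewing merges is insufficient. Before picking clones, calculate each contig's percentage of questionable (Q) clones. Starting with those near 20% or higher, test single-copy markers along their length. Break a contig only where separate genomic locations are each supported by at least two clones, then tile the relevant piece. This warning sign has a mixed record across laboratories. Assay some random low-Q contigs as well, widening the search if they fail comparably often.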